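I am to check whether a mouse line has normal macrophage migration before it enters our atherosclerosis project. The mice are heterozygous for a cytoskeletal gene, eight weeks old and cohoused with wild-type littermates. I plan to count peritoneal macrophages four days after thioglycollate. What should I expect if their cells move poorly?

I would be reading a rate from a pool that fills and drains. Slow both flows equally and its level stays put. The recycling marker LC3 misleads for a related reason: a drug that stimulates recycling can lower it by speeding its destruction.

My pool is the cavity, so I might see normal numbers and wrongly approve the line. A late count can hide a migration defect entirely, plausibly because entry and exit both slow.

I'll therefore provoke exit on day 4 with 1.25 µg of intraperitoneal lipopolysaccharide, against PBS alone, and lavage after four hours. Provided wild-type counts clearly fall, a smaller proportional fall in mutants would suggest impaired exit. I'll run transwells on cells unexposed to lipopolysaccharide regardless of the counts.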